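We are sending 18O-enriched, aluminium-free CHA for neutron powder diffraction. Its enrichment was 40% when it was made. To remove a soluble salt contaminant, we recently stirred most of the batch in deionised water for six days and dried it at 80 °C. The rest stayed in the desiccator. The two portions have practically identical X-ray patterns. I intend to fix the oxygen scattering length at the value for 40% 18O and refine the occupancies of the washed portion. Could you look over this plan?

Measure the enrichment again before fixing that value. Liquid water exchanges oxygen with pure-silica CHA at room temperature, however hydrophobic the powder seems. X-rays cannot distinguish the isotopes, so matching patterns say nothing about your label.

After nearly a week of stirring, allow for an exchanged fraction, f, approaching one half. The enrichment becomes x = x0 + f(xw − x0), where x0 is 0.40 and xw is 0.002 for ordinary water. You may have only 20–25% left. That estimate is inferred from uptake and will vary between preparations.

Dry both portions thoroughly and have their oxygen isotope ratios measured, for example by fluorination and mass spectrometry. Calculate f = (x − x0)/(xw − x0), and weight the scattering length by the measured composition. Otherwise, the isotope error can appear as false occupancies or distorted displacement parameters. Do not assume that particular sites exchanged preferentially, as this is not established.

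Check for damage separately by 29Si NMR. If the salt is tolerable, send the unwashed portion, and keep it dry.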